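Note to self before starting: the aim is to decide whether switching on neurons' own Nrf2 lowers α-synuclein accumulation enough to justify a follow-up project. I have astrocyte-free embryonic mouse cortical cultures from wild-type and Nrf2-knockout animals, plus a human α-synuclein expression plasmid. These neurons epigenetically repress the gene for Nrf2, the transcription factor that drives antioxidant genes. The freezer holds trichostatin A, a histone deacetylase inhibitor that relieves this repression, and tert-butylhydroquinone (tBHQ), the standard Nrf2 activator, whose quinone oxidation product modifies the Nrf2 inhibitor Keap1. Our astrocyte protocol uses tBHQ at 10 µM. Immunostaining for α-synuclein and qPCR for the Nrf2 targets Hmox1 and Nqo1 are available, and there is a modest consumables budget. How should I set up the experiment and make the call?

My obvious design is trichostatin A to restore Nrf2 expression, tBHQ to stabilise the protein, and knockout neurons to show specificity. I need to think about what else each of those does.

Trichostatin A can boost plasmid promoters, and I know it inhibits HDAC6, which participates in aggregate handling. Comparing the combination with vehicle would therefore mislead me. Comparing it with trichostatin A alone largely deals with that.

tBHQ is harder. It works by becoming a quinone that attacks thiols and can redox cycle. Astrocytes tolerate 10 µM with ample glutathione and a strong Nrf2 response, whereas my neurons start with weak defences and have no astrocyte support. Oxidative and electrophilic stress can alter α-synuclein aggregation and impair its clearance, so the activator could push directly on my endpoint.

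Would the knockout subtract that effect? It would only if both genotypes suffered equally, but Nrf2 targets, including Nqo1, help dispose of quinones. Knockouts could accumulate more α-synuclein simply because they handle my drug worse, and I would mistake detoxification for a useful effect. Conversely, damage could cancel a real benefit in wild types and make me abandon a good project. Hmox1 and Nqo1 induction would look reassuring either way. Lowering the dose may not separate the effects, since activation and damage share the same chemistry.

This is a risk, not an established outcome, but it is serious enough to spend the budget on a non-electrophilic inhibitor of Keap1–Nrf2 binding, such as KI696, in place of tBHQ. I will run vehicle, trichostatin A, the inhibitor and the combination in both genotypes across independent cultures, with the available qPCR confirming activation. Because losing heavily loaded cells could mimic clearance, I will count surviving transfected neurons while scoring α-synuclein per cell.

I will back the follow-up if the combination reproducibly lowers α-synuclein by roughly a quarter against trichostatin A alone, in wild types only, with survival preserved. Clear target induction without lowering means I stop, while absent induction leaves the idea untested.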